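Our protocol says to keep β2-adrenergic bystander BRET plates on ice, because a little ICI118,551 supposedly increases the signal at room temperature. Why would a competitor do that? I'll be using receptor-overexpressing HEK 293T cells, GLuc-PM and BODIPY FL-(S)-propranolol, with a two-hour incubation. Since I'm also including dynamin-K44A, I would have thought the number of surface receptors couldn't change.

The increase is real, but its mechanism is unsettled. In your system, low ICI118,551 concentrations give more signal than tracer alone after two hours at room temperature, and they do so with dynamin-K44A present.

That construct blocks internalization, which is not the same as fixing the receptor pool. Your readout depends on how densely acceptors sit around the luciferase. One possibility is that the inverse agonist brings additional receptor to the surface, where it binds tracer. It could instead release tracer from intracellular sites, or shift receptors closer to the donor. Cold could suppress any of these, so success on ice doesn't tell you which is responsible.

You don't need to choose among them to get your measurement. Ice gives back a regular one-site curve with a midpoint of approximately 10 nM, a figure tied to these conditions because cooling also changes affinity and kinetics.

Keep the dynamin construct, and incubate with 300 nM tracer and your competitor series for two hours on ice. Then add 5 μM native coelenterazine, read at 27 °C, and fit the 530/480 change as a percentage of the tracer-only change.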